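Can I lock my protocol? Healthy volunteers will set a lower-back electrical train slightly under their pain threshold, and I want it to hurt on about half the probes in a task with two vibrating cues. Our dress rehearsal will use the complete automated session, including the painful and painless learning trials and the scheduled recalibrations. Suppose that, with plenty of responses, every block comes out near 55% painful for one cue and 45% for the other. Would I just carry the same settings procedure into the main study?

Yes, with that result you should keep it.

There is a real problem in experiments like yours when the participant's adjustment is the only evidence that the probe sits at threshold. A lower-back train set just below pain is typically called painful about three times in four once it appears in the conditioning task. People who go straight from calibration to data collection can end up with a lopsided outcome.

What settles your case is where your percentages would come from. The rehearsal uses the complete automated session, so the computer controls the probe, both cues are present, and the painful and painless learning trials surround it. If giving up control raises pain, that influence is already in your figures. If the surrounding task raises it, that is in there too. An average of 50% in every block would also show that the balance survives your recalibrations.

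You can proceed in the ordinary way:

1. Write down the adjustment instructions, rating target, pulse count, timing and trial mix exactly as rehearsed.
2. Have each new volunteer set their own current by that procedure. You are fixing the procedure, so the currents will still differ between people.
3. Keep the same recalibration schedule. Self-set currents roughly double over a session, so rising settings alone are no reason to intervene.
4. Deliver an identical probe after both cues, and record each painful or not-painful answer.
5. For each volunteer, subtract the proportion painful after the safe cue from the proportion after the pain-paired cue, and analyse those differences.

The two cues need not each give 50%. The target applies to their average, and the gap between them is what you are there to measure. Weakening this probe would risk pushing it away from the balance you want, so lock the protocol and start recruiting.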